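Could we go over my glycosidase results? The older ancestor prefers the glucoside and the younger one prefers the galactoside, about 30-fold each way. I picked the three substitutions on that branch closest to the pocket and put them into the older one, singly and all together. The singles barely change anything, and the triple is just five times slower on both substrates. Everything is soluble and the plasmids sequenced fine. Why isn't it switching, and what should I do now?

Most likely the switch needs substitutions farther out, which position the pocket residues or loops. Your triple may have the right contacts without that support, or the real determinants may lie elsewhere.

1. Revert the same three in the younger ancestor. Losing galactoside preference means they matter but need partners, while keeping it points to other sites.
2. Add the remaining branch substitutions to the triple in three or four spatial groups, starting with second-shell residues and loops near the sugar's C4 hydroxyl, where the two substrates differ. Split any group that works.
3. If none does, make reciprocal chimeras between the ancestors, then narrow down the responsible segments.

Compare kcat/Km on both substrates, since saturating assays can hide a switch. Run a melt on the triple too, because soluble protein can still be destabilized.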